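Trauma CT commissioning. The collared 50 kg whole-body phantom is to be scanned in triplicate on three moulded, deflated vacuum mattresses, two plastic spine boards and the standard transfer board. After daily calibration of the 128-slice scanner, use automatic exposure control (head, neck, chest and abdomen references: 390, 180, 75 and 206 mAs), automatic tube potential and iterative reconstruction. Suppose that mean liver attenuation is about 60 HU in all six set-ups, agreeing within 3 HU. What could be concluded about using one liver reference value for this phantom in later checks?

CT numbers express attenuation relative to water, and the scanner's calibration and beam-hardening correction keep them fairly stable when a little material is added. A plastic board or deflated mattress absorbs little compared with the phantom's torso, and automatic exposure control largely compensates. Could extra noise still hide a difference? Noise scatters individual pixel values but barely moves a mean over a large liver region, and these means already agree within 3 HU, including any effect of automatic tube potential selection. One reference value of about 60 HU can therefore serve for this phantom on all six supports, using this scanner and protocol, with a tolerance of roughly ±5 HU.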